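Anyone mapping obstacles to translation would assume that every obstacle leaves a ribosome stuck on the message. Toeprinting detects just those stuck ribosomes. Yet some real obstacles give no band, probably because the ribosome falls off instead.

Similarly, a transistor coated with cortisol-binding DNA signals only if binding changes the DNA's shape. At some temperatures it binds silently, probably because it is already folded. Both methods demand a second event, and miss whatever doesn't supply it.

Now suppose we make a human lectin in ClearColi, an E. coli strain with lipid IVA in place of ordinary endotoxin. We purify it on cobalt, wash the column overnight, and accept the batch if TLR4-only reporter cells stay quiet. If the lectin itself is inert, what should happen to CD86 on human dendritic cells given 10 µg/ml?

Our acceptance test also has a second demand: a stimulant must use one particular receptor. Anything taking another route goes unrecorded, like the fallen ribosome. Dendritic cells have other routes, and these preparations can carry stimulants, probably lipoproteins acting through TLR2. So CD86 may rise modestly, and we would credit the lectin.

Keep the polymyxin B step, which turns out to reduce this activity strongly even when TLR4 detects nothing. Start with 200 µl of resin per milligram for eight hours at room temperature. Then compare treated and untreated protein, at matched concentrations, on THP-1 monocytic reporters with added TLR4, MD2 and CD14. Cells lacking those additions may barely respond, however well they detect synthetic TLR2 ligands. Aim for buffer-level signal at your working dose.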